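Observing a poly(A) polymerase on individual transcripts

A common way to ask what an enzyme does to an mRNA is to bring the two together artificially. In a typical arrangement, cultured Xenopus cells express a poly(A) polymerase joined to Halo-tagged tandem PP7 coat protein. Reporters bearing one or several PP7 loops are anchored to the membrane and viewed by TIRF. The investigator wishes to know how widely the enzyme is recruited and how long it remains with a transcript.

A singly tethered enzyme should be expected to come and go. Although the coat protein has nanomolar affinity in vitro, its cellular visits can average just 3 to 4 s, recurring at the same loop. The cause is unsettled, and each new fusion or cell type needs its own measurement.

Recruitment is therefore scored as an event. Label with about 100 nM ligand, image every 2 s for 5 min, and count transcripts with any colocalisation of at least 8 s. Requiring unbroken signal would exclude functional reporters.

Dwell requires a separate, faster recording. Use one loop, about 1 nM ligand and 100 ms exposures, spaced by no more than a tenth of the dwell, initially 0.3 s. Fit the on times without the 8 s threshold, accounting for undetected and truncated visits. Slow sampling, generous gap bridging and multiple loops all make successive molecules resemble one lasting occupant.

When the RNA stays visible, loss of protein signal usually marks dissociation. Verify this by showing that higher laser power leaves dwell nearly unchanged, whereas a tenfold weaker loop reduces it.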